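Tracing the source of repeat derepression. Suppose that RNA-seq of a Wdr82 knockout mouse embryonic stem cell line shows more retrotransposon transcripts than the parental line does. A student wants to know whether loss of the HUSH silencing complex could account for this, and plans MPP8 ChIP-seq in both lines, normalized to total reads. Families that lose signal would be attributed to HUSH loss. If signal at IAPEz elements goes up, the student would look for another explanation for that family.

Measure TASOR in both the parental and knockout cells, and take HUSH occupancy from that comparison. TASOR defines the complex, but MPP8 is shared, and ChIP collects it wherever it sits. In these stem cells, WDR82 loss reduces TASOR at HUSH-bound IAPEz elements while normalized MPP8 signal there increases. The student would dismiss HUSH loss at elements where it is occurring.

The MPP8 might be bound with TRIM28 complexes. It might instead simply stay on H3K9me3, with losses elsewhere enlarging its share of reads. Neither explanation makes it a measure of HUSH.

In practice, tag endogenous TASOR to avoid its poor antibodies, profile both subunits, and select sites that carry both in parental cells. Treat LINE-1 and LTR retrotransposons separately. MPP8 gives the correct direction at HUSH-bound LINE-1s, where it falls with TASOR, and pooling these with IAPEz can cancel the changes.

With MPP8 alone, occupancy at LTRs and TRIM28-bound sites must be left open. Compare each family's transcript change with its TASOR change, and keep HUSH loss as a candidate explanation wherever TASOR falls.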